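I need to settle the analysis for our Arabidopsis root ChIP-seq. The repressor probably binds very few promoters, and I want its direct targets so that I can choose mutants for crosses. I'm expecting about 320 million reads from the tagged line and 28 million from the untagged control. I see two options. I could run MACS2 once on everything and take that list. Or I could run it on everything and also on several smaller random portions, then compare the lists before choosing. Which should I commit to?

The single run appeals to me because it uses all the evidence, but that doesn't guarantee it finds the most real sites. NLRC5 in mouse T cells is the warning. With MACS2 2.0.10 and a far shallower control, default calling on upwards of 300 million reads gives around half the peaks of a 30-million-read portion, and true targets drop out. That might come from scaling between unequal libraries or from depth itself. I can't assume it happens with a plant repressor and my newer MACS, but few sites and great depth are reason enough to look. I'll take the second option.

I'll begin with five independent random draws of 30 million reads, a size that may need adjusting for this genome. Each draw gets called against the same untagged control at the default q = 0.05, and so does the undivided library.

Next I'll overlap the intervals. What I want to find is any peak that comes back in draw after draw while the undivided library has nothing there.

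Those candidates need evidence from outside this library, since its artifacts will be in every draw. I'll use a biological replicate from a fresh batch of roots, with the untagged line alongside. I'll also look at the tracks over my likeliest promoters in case weak binding goes uncalled.

If the cutoff seems to be hiding things, I can call the draws again at p = 0.001, with to-large and no-model switched on and the shift size at half the estimated fragment length. I would then filter each pair at an irreproducible discovery rate of 0.01, without taking the outcome as proof of completeness.

My rule is fixed now. If the undivided call misses recurring peaks that the replicate confirms, I choose the crosses from the draws' peaks. If it has them all, I keep every read and use that list.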